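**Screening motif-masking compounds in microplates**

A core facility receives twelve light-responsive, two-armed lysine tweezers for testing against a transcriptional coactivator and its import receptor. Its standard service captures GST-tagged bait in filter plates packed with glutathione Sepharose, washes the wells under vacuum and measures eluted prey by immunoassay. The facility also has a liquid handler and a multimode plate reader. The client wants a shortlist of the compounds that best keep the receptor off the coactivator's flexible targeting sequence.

A small fluorescent peptide tumbles more slowly when a protein binds it, so its anisotropy reports binding without any solid support. That matters because these tweezers can adsorb to glutathione Sepharose in a filter plate just as in a tube, causing real inhibitors to be missed.

Use the reader's polarisation optics. Assign each compound and isomer a row of wells containing Cy5-labelled targeting peptide and tweezer, at final concentrations of 50 nM and 20 µM. Include solvent rows. After a uniform preincubation, dispense increasing amounts of receptor across each row, keeping final volumes equal. Reversing the order risks false negatives, because tight complexes can withstand displacement.

Read twice to detect drift, fit a quadratic binding isotherm, and shortlist by the fold increase in apparent KD over solvent. Rows lacking a plateau cannot be finely ranked. Examine total intensity, free-dye wells and aggregation before accepting a hit.

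Evidence across compound families is limited, so test the filter plates directly with prey and compound but no bait. Retained colour or additional prey rules them out for confirming that compound.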